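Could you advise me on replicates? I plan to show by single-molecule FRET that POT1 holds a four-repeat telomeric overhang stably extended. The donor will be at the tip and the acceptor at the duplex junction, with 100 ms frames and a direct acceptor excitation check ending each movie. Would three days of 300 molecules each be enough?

Bleached acceptors could mimic extension, but your closing check will exclude those molecules. My concern is that every replicate measures the same single distance, while your claim covers a whole shape. A moving end can stay far from one landmark while coming close to another, and repetition reproduces that blind spot.

Your landmark is the junction. The POT1-bound tip can approach the duplex further in, so its excursions will look smaller than they are, and three consistent days could make a mobile complex seem still.

Low tip-to-junction FRET does not exclude looping, so compare positions before you replicate. Keep the donor where it is, and add constructs with acceptors about four and eight base pairs inside. Record bare DNA and the bound baseline for each under identical conditions. Inspect a few hundred individual traces per construct, and report the fraction with excursions. Then spend your three days repeating that comparison.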